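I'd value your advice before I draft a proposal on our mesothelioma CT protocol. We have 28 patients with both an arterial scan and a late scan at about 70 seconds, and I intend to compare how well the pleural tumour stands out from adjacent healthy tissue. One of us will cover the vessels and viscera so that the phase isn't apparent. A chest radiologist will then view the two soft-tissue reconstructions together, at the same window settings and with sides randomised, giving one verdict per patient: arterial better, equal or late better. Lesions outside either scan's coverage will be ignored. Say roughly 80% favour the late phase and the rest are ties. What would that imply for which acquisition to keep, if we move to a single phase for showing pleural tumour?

Iodinated contrast fills the arteries first, then passes more slowly into the tumour's small vessels and interstitium. Pleural tumour has usually taken up little in the arterial phase, whereas by 70 seconds it has had time to brighten against muscle and fluid, so your supposed result makes physiological sense.

I do wonder whether one radiologist's experience could create the preference. But the same person judges both images from each patient, with phase cues covered, windows matched and sides randomised. Experience might change how many close pairs are called equal, but reversing your conclusion would require another reader to see the less distinct tumour as the clearer one in many patients. That is implausible for such a direct comparison.

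You would have about 22 patients favouring late, six ties and none favouring arterial, which gives p well below 0.001 on a sign test. Keep the 70-second acquisition. It would show pleural tumour better in most patients and no worse in the rest, which is a sound basis for your proposal.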